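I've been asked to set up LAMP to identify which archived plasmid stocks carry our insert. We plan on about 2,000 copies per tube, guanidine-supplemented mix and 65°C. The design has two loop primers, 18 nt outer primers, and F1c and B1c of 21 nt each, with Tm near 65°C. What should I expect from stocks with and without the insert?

F1c and B1c work by folding back onto their own strand, yet their Tm is calculated for two strands meeting in solution. Tethered partners find each other easily, so that calculation probably asks for more bases than a fold needs. The surplus may encourage misfolding and pairing between primers.

Here it would sit on FIP and BIP, already my longest and most concentrated primers. I expect positives to amplify, though perhaps more slowly than they could. Negatives may rise too, and I could label an empty vector as correct.

Shorter stems often run faster or cleaner, but I can't calculate the best length. I'll trim both from their 5′ ends to about 17, 15-16, 14 and 12 nt, aiming at Tm 57, 52, 47 and 40°C, with everything else fixed. After running replicate positives and no-template controls for 90 minutes, I'll take the fastest of the cleanest pairs.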